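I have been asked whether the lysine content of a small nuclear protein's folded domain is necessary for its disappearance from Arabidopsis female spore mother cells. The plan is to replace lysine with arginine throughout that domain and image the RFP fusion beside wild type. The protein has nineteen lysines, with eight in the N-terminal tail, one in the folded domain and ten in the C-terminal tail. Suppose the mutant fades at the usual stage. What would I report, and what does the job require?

An image of a mutant reports the combined effect of every substitution it carries. That matters when many lysines are changed together. In these cells, histone H1.1 with a large folded-domain block is depleted like wild type even though one of the included substitutions makes it persist alone. A negative from that sort of construct leaves its individual sites unresolved.

My folded domain contains one lysine, so the domain mutant is already a single-site mutant. There are no accompanying substitutions to destabilize it, lower its expression or open another removal route. Whichever of those explains masking, it requires additional changes that my construct does not have. I can run the planned comparison and read it in the ordinary way.

First, I will change that one codon to arginine, which keeps the charge and removes the ability to accept ubiquitin. The promoter, tag and both tails will match the wild-type reporter, and I will confirm the plasmid sequence as I do for any clone.

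Second, I will transform both constructs into the same background and grow several independent lines of each together.

Third, I will collect ovules spanning the period before and during normal depletion, staging them by morphology and imaging both reporters with the same settings.

Fourth, I will code the images and score whether the spore mother cell retains nuclear signal at the stage when wild type has lost it. I will tally each line separately before decoding and comparing the constructs.

Persistence would mean that this lysine is needed for normal removal. The supposed result, fading on schedule, means that removal proceeds without it, which answers the question I was given. In that case I will report that the folded domain's lysine is not required for normal depletion and close the job with these two constructs.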